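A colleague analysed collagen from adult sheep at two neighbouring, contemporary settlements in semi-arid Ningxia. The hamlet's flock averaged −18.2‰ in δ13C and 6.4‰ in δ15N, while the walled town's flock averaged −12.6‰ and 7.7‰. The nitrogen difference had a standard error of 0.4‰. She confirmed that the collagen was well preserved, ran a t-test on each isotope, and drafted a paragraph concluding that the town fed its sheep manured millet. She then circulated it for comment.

The flocks do differ, but the nitrogen test compares that difference with zero, and wild grazing need not predict zero. In this kind of country, wild C4 herbs can be higher in δ15N than the C3 herbs beside them. The draft needs five further steps.

1. Set the wild offset, D, as C4 minus C3 δ15N. Ideally, compare plants within the same unmanured sites and weight species by what sheep eat. Until then, use 2.3‰ and test 1–5‰, with grasses likely to be nearer the bottom and nitrogen-rich forbs higher.

2. Convert carbon values to C4 fractions. With illustrative collagen endpoints of −21‰ and −7‰, f = (δ13C + 21) / 14, giving 0.20 and 0.60. If the C4 and C3 forages have different nitrogen concentrations, N4 and N3, replace each f with f × N4 / (f × N4 + (1 − f) × N3).

3. Predict the natural difference as D × (f2 − f1). This is 2.3 × 0.40, or about 0.9‰. Trophic enrichment cancels because both groups are adult sheep.

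4. Subtract the prediction from the observed 1.3‰. About 0.4‰ remains, which is only one standard error even before adding uncertainty in D and diet. Varying D from 1‰ to 5‰ moves the residual from 0.9‰ to −0.7‰.

5. Base the conclusion on that residual. It cannot be distinguished from zero, so wild forage is sufficient, though crop fodder is not excluded. A clearly positive residual would have made manure a candidate, along with dry or dung-enriched pasture and physiology.

The default offset rests on limited modern plant data, and other laboratories report mixed findings. She should show that a zero or negative D would leave the whole rise, or more, unexplained. She should then check D using the slope of δ15N against C4 fraction in wild herbivores of the same period, and measure any charred millet directly.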